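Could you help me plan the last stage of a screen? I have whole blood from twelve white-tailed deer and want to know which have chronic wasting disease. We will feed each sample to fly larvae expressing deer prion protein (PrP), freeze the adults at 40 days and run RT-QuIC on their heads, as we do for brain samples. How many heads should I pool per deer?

Plan around living flies. Infected blood can hasten climbing decline and death without producing detectable seeding, so your brain protocol could miss infected deer.

Add 250 microlitres of blood, diluted 1:100 in buffered saline, to food containing third-instar larvae. Expose both PrP flies and non-PrP flies with the same driver. Include buffer, uninfected blood and blood from a confirmed case, matching anticoagulant, fraction and storage. Brain-spiked blood cannot replace that positive control.

Keep adults on clean food at 25 °C, and repeatedly test three vials of 15 age-matched, mated females per condition. At a fixed time after tapping down, count flies in fixed top and bottom zones and calculate (N + top − bottom)/(2N), where N is the total. Fit each vial's slope against age.

A deer is presumptively positive if its blood causes significantly faster decline than uninfected blood in PrP flies only. Earlier death supports this, and negative fly RT-QuIC never overrules it. Evidence is limited and no cutoff is validated, so confirm positives independently in the deer's own tissue.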